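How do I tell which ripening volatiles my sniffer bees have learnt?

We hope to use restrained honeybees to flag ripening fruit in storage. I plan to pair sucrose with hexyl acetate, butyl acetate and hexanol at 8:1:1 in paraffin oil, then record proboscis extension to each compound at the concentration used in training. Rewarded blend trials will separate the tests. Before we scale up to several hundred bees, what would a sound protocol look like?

Pilot an initial dilute test. When honeybees learn a 10:1:1 blend of limonene, myrcene and β-pinene, only the dominant compound matches the blend at 1:1000, tested first. All three match it later at the training dilutions. Your planned tests might similarly hide uneven learning of the fruit volatiles.

1. Choose one weak dilution for all three compounds. The 1:1000 figure belongs to those terpenes in hexane, so find your own level by confirming that separate bees can learn and discriminate each compound at it in paraffin oil. This stops you reading an undetectable odour as an unlearnt one.

2. Train two groups of about 30 with identical rewards. Put 5 µl of blend on filter paper and deliver the odour for 6 seconds, feeding 1 M sucrose during the last 3. Give three trials ten minutes apart and another the next morning.

3. Test one group at training strength and the other at the weak dilution. This is the comparison that decides your protocol. Leave the single compounds unrewarded, randomise their order, and insert a blend trial with 0.5–1 second of reward between tests.

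4. Keep the bees that always answer the blend. For each compound, count those responding only to the blend (b) and only to the compound (c). McNemar's statistic is (b − c)²/(b + c), with one degree of freedom, but use the exact version for small counts. Set the threshold at 0.05/k for k comparisons.

5. Look for differences between compounds. Three that fall equally short of the blend do not show uneven learning.

6. Before attributing a lead to a compound's identity, train additional groups with each one dominant and with equal ratios.

If the weak test reveals differences that the strong one misses, put it first in the large study. If training strength already separates the compounds, stay with your original plan.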